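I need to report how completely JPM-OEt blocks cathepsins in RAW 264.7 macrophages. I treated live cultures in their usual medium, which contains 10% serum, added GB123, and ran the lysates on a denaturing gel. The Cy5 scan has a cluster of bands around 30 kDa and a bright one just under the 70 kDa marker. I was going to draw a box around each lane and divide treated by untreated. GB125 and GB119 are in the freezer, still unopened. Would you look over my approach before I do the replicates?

Do not box whole lanes. Your bright upper band is probably serum albumin, at about 66 kDa. Non-quenched Cy5 probes label it independently of their warhead, and the label persists through a denaturing gel. Since JPM-OEt leaves this signal in place, even complete cathepsin inhibition would look partial in a lane total.

Run the replicates as follows.

1. Open both spare probes. GB125, the nonreactive amide, reveals labeling that needs no warhead, which the inhibitor cannot tell you. GB119 is quenched and should have less background.
2. Give the cultures an hour with either 50 µM JPM-OEt or 0.1% DMSO, followed by four hours with 1 µM probe. Test all three probes under both pretreatments, and include a culture without probe.
3. Separate equal amounts of lysate protein and image the gel from top to bottom, avoiding saturation.
4. Inspect the 66 kDa region. It should be bright with GB123 and GB125 alike, with or without inhibitor, and dim with GB119. That brightness in the amide lane is no reason to suspect a contaminated stock. The lane without probe should be dark.
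5. Inspect the 24–35 kDa region. GB123 should reveal cathepsins B and L, and GB119 mostly L. Keep only bands that fade with inhibitor and are missing with GB125. Any GB125 signal here needs explaining before you continue.
6. For each retained band, subtract nearby background and calculate fractional inhibition as 1 − (intensity with JPM-OEt ÷ intensity with DMSO).
7. Record the albumin intensity separately on every gel. There is no standard correction factor.

If the upper band interferes, GB119 is an option, though you may lose your cathepsin B readout. Support for this albumin behavior is qualitative and confined to one probe family, and why it withstands SDS is unknown. Labeling washed macrophages in serum-free medium is a reasonable, though unproven, way to check, as a serum-derived band should weaken.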